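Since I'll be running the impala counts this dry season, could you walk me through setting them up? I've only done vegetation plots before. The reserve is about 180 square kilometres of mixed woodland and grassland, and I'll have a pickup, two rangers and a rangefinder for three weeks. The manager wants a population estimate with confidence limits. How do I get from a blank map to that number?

I'd use line transect distance sampling, which corrects for missed animals and gives confidence limits.

1. Map the habitats in QGIS and lay about 30 transects of 3 km on an evenly spaced grid with a random start.
2. Spend two days practising and checking encounter rates. You want at least 60 to 80 herd sightings, so one herd per 2 km means about 160 km.
3. Walk the lines in the early morning and late afternoon with one ranger, while the other moves the pickup. Four lines daily covers everything twice in 15 days.
4. Record herd size, habitat, and the distance and compass bearing to the herd's centre where first seen. Perpendicular distance is that distance times the sine of the angle from your line.
5. In the free program Distance, enter each line once with its total effort, including lines without sightings. Drop the farthest 5% of sightings, compare half-normal and hazard-rate models by AIC, and try habitat as a covariate.
6. Check the fit and enter the reserve area to get abundance with 95% limits. Limits 30 to 50% either side are normal.

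If walking is unsafe, drive the tracks at about 15 km/h, but report that roads may bias the estimate. Either way, scan well ahead, because herds that flee before you see them lower your estimate.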